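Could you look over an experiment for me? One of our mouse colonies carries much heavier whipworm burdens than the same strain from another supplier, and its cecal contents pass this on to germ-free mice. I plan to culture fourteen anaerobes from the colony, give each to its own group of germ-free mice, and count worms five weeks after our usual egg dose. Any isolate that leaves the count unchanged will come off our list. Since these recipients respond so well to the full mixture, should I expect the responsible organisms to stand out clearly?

I recommend screening first in mice from the heavily burdened colony, after suppressing the trait with an antibiotic, provided you can find a suitable drug. Your germ-free screen could come back blank even with a contributor in the panel.

This happens in mouse malaria. Whole cecal contents make germ-free mice susceptible, yet a Bacteroides isolate that fails alone in them raises parasite burden in susceptible-colony mice made resistant with vancomycin. It probably needs partner bacteria, although dosing, engraftment or host differences could also explain the failure. For whipworm, treat this as a risk to check, as follows.

1. Find a drug that both removes the excess worm burden and depletes your candidates. Measure both, since an antibiotic can abolish a trait while leaving the candidates abundant. The malaria regimen is a starting point: vancomycin at 0.25 g/L in drinking water for two weeks, changed weekly.
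2. If the drug passes, copy the rest of that procedure before adjusting anything. Stop treatment and gavage 200 µL of one isolate daily for eight days, then give the eggs. Make each day's dose from a 10 mL, 48-hour anaerobic culture resuspended in 1 mL of saline.
3. Include untreated and antibiotic-only groups from the same colony. The first shows the full burden, and the second must stay low for the screen to be readable.
4. Look for isolates that lift counts above the antibiotic-only group and toward the untreated level. These can contribute to the trait, whether or not they naturally drive it.
5. To learn whether the recipient matters, give one hit or saline to treated and germ-free mice side by side on one schedule. Run strain-specific qPCR on feces several days after the last dose. Low loads only in nonresponders point to failed engraftment, while similar loads with different responses point to community or host context.

Begin with the antibiotic pilot, and keep all fourteen isolates on your list.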